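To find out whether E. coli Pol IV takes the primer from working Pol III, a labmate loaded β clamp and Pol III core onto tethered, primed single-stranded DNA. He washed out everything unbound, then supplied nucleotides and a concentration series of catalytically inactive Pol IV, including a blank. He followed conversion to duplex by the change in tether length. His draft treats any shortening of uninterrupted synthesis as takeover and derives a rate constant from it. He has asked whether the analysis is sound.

The standard analysis attributes every change in run length to competition, and its weakness is the assumption that added protein leaves spontaneous stopping unchanged. At a complete fork, dead polymerase may bind and stabilize the helicase without removing the resident enzyme. Runs can then lengthen, or stabilization can conceal displacement, and matched active-enzyme and helicase-only controls are needed to interpret them.

This reaction, however, contains a clamp and polymerase on a template that is already single-stranded. There is no helicase to stabilize or to hold Pol III, and his blank measures the same complex that he challenges. He can proceed with the ordinary analysis, as follows.

1. Estimate length resolution from tethers that show no synthesis.
2. Divide traces into uninterrupted runs using one rule throughout, such as ending a run when speed stays below one tenth of the mean for at least three seconds.
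3. Fit an exponential to the run lengths at each concentration, leaving out unresolved bins, to obtain the characteristic length L. Treat runs that reach the template's end as lower bounds.
4. Measure the speed v within runs, and calculate the stopping rate v/L.
5. Fit v/L = k₀ + k_ex·c over the linear range, where c is the inactive Pol IV concentration and k₀ is a constant spontaneous stopping rate. Check that the intercept agrees with the blank.
6. Report the slope k_ex as the apparent takeover rate constant, with uncertainty obtained by resampling tethers, and state the concentration range.

A positive slope means what he takes it to mean. Pol IV arriving after Pol III has left cannot shorten a run relative to the washed blank, because that run was already over. Extra stopping therefore supports interruption of working Pol III. The draft's reasoning is sound, and it needs no added stabilization term.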